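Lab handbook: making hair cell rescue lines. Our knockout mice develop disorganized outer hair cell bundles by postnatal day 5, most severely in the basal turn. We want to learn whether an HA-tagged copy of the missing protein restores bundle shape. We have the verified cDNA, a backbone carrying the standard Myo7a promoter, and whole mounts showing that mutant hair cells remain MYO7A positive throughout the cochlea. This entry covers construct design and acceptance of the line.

MYO7A staining is the sum of several isoforms, whereas the standard promoter reproduces only the canonical one. Expect strong expression in inner hair cells, weak expression in apical outer hair cells and almost none in basal outer hair cells, which apparently use another start site. Our backbone could therefore make a functional protein appear unable to rescue.

1. **Specify cell type, turn and age.** Here we need outer hair cells, including the base, before day 5. A target as broad as "hair cells" hides the differences that matter.

2. **Match each candidate fragment to its transcript.** Check the gene for alternative starts and consult reporter data for that exact fragment, because antibody staining may include protein made from other promoters.

3. **Replace the Myo7a promoter.** This step matters most. Assemble CAG, a loxP-flanked stop, the tagged cDNA and polyA, in that order, and breed in Atoh1-Cre or Gfi1-Cre. Cre removes the stop, and CAG then sustains expression. Pou4f3 or Myo15 regulatory elements are candidates if direct expression is required.

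4. **Do not try to repair the old backbone.** Generic introns, insulators and additional founders are unlikely to help, because the endogenous canonical isoform has the same gradient. The start site roughly 10 kb downstream probably supplies the remaining MYO7A, but that region is not a validated outer hair cell promoter.

5. **Confirm that the driver starts early enough.** Myo15-Cre comes on around day 4, leaving little time to prevent this defect. Prestin drivers also begin after birth.

6. **Validate on day 5 before scoring bundles.** These replacement drivers are customary choices, and none is guaranteed. Stain for HA and MYO6, and image all three turns with unchanged settings. Record the HA-positive fraction and HA intensity divided by MYO6 intensity, separately for inner and outer hair cells in each turn. MYO6 is the reference because it stays steady along the cochlea. Never accept a line on bright inner hair cells alone.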